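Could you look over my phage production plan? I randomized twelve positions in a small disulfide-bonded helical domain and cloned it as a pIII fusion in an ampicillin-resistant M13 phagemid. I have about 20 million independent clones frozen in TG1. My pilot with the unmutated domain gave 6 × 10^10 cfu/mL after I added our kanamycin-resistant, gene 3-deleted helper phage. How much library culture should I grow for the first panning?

Don't size the culture from that pilot. Superinfecting a heavily randomized library can yield several logs less phage than its parent. Released phagemids may enter neighboring cells through F pili and spread harmful variants. I would keep TG1 for cloning, recovery and titering, and produce phage in F-negative cells. Helper phage cannot infect these, so they must already carry its genome.

1. Transform DH5alpha with helper DNA, select on kanamycin and make the cells electrocompetent.
2. Grow your TG1 library without helper and purify the plasmid pool.
3. Electroporate the pool into the helper-carrying cells. With N equally abundant clones and T transformants, you retain a fraction 1 − exp(−T/N), so 60 million transformants keep about 95% of yours.
4. Let the cells recover, then grow them overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant cfu/mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold fewer.
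6. Calculate copies per clone as titer × volume / N. One milliliter gives you 500 to 5,000, so pan directly from buffered, blocked supernatant. Skip PEG as a precaution against aggregates.
7. Recover each round's output by infecting TG1, purify the plasmids and return to step 3.

The evidence for this problem is narrow, and reinfection is an unproven cause. While preparing the cells, superinfect small cultures of parent, library and an equal mixture. A mixture yielding far below half the parent's titer means the library suppresses other producers. If the library itself yields well, you can keep superinfection. In either case, sequence the pool before and after packaging to check diversity, and assess folding and display separately from titer.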